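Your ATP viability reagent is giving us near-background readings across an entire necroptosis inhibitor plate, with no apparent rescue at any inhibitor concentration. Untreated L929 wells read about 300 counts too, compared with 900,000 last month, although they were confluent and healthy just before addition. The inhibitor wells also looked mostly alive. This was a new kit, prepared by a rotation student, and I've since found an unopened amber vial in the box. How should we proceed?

The unopened amber vial is very likely the lyophilised luciferase and substrate, meaning that only buffer went onto your cells. That would explain why healthy untreated wells read at background. The readings therefore say nothing about your inhibitor, and the surviving cells are encouraging.

1. Check the vial's label and ask the student what was mixed. If the vial has been stored as directed, bring it and the buffer to room temperature and reconstitute with the full specified volume. If too little buffer remains, use matching buffer from another kit.
2. Test the reagent on spare healthy cells or about 1 µM ATP, alongside medium alone. You should see a signal orders of magnitude above the blank.
3. If it stays dark, check that the reader is using last month's luminescence settings, with no emission filter, then try another kit. If only that kit works, request a replacement, quoting the lot number.
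4. Repeat the experiment with untreated, stimulus-only and necrostatin-1s controls. Typically, you add one volume of reagent, shake for two minutes and read after ten, but follow your kit insert.

The original plate is unlikely to be recoverable, because the buffer lyses the cells and the released ATP degrades over time. Seed fresh cells today, and have everyone mark the bottle with the date when the substrate goes in.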